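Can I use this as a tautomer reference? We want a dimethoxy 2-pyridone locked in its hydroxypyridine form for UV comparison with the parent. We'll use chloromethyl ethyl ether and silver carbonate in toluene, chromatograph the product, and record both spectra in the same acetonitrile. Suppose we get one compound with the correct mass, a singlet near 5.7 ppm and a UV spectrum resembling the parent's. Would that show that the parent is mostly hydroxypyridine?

Best answer: Solvent shifts are the usual objection, but you're using one solvent throughout. The weak link is a standard whose structure is inferred from its recipe. A recipe predicts the site of attack only for partners that react like those it was developed with, and a clean reaction can be cleanly wrong.

Silver directs ordinary alkyl halides to oxygen. Yours has oxocarbenium character and makes labile acetals, which may be why it can go to nitrogen. Your reference would then be a locked pyridone, and the match would support the opposite conclusion.

On limited precedent, treat a single product from this combination as probably N-alkylated. Both isomers fit your mass and singlet. Nor are such isomers always interchangeable in synthesis: where a methylene links the ring to a quinoline, the N-isomer can turn purple with LDA and still fail to add to a ketone.

Make the reference in dry DMF at 0.3 M, with DIPEA (2 equivalents) and the carcinogenic chloride (3 equivalents), for 3 hours at room temperature in a hood. That can give roughly 4:1 O:N, while less polar solvents tend towards nitrogen. Separate on silica, and use the isomer whose acetal carbon lies near 91 ppm, rather than 71–78 ppm.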